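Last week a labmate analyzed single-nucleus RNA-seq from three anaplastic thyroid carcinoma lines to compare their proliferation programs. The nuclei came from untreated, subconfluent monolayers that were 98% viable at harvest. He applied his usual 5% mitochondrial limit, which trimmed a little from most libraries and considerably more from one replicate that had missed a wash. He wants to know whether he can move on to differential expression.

He can keep the 5% limit. The cancer type is a reason to pause, because anaplastic tumors removed from patients often contain large dying regions. Nuclei from those regions may carry abundant mitochondrial RNA while representing much of the malignant population. In that setting, one would allow up to about 50% and use clustering and tissue staining to decide what belongs.

His material, however, was a set of monolayers in which almost every cell was alive at harvest. There was no necrotic compartment for the filter to hide. The one library with heavier losses is also the one that missed a wash, which points to leftover cytoplasmic material. Raising the limit would let that contamination into the comparison, where it might pass for a difference between lines.

He should continue to exclude profiles in which mitochondrial UMIs exceed 5% of the total, with routine ambient correction, doublet removal and count floors. If the underwashed replicate retains enough good nuclei and agrees with its companions, it can stay. Otherwise he should remake it. Differential expression can then go ahead.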